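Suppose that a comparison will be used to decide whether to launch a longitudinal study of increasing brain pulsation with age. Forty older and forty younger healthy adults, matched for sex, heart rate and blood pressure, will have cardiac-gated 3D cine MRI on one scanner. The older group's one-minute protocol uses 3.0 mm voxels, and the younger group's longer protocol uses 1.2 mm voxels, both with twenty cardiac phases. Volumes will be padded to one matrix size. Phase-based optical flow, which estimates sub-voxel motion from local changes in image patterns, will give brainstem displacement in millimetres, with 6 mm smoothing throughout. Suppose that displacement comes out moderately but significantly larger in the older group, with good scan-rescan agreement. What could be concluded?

Brainstem displacement over a heartbeat is roughly 0.1 to 0.2 mm. Taking 0.15 mm, the motion is 5% of a voxel in the older group and about 12% in the younger group. A moderate difference of, say, 20% is only 0.03 mm, or one hundredth of the larger voxel, so a very small systematic error could account for it.

The voxels differ 2.5-fold in width and about sixteenfold in volume. A brainstem 25 mm across spans eight voxels in one protocol and twenty-one in the other. Optical flow draws mainly on edges, where coarse voxels mix tissue with cerebrospinal fluid and the basilar artery. Their signals change through the cardiac cycle, and those changes can be read as movement. If fluid occupying a third of an edge voxel fluctuates by 10% of the tissue-fluid contrast, it mimics a boundary shift of about 0.1 mm. Even after spatial averaging, that could rival the group difference. Blurring can also reduce estimated motion, so the net direction is uncertain.

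The shared processing does not remove this risk. Padding equalises matrix size without restoring missing detail, and filters defined in voxels may still cover different physical distances. Conversion to millimetres corrects only the units, while 6 mm smoothing cannot reliably undo bias in a nonlinear estimate. Good scan-rescan agreement is equally compatible with a repeatable bias, and forty subjects per group reduces random error alone.

Physiological and timing differences are much less concerning. Heart rate and blood pressure are matched, and twenty phases give both groups frames about 50 ms apart.

The result could not establish that pulsation increases with age, because age and protocol are completely confounded and there is a substantial risk that resolution produces a difference of this size. The longitudinal decision should wait until the younger group has been scanned with the same one-minute, 3.0 mm protocol and analysed identically. A difference that survives that comparison would be reasonable grounds for launching the study.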